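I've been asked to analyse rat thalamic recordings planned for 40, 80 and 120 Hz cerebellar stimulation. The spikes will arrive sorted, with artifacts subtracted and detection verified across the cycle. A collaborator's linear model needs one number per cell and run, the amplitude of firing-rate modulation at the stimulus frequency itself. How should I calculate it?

Artifacts are the obvious worry, but the verified detection covers that.

The usual phase-locking value (PLV) pools spikes, and pooling misleads when the question concerns a part that the total obscures. A combined plant disease score, for instance, understates protection when yellowing improves but leaf curling persists. Here, spikes may well cluster at two opposite phases and cancel, making a strongly entrained cell seem unresponsive.

But I haven't been asked whether cells are entrained. Two equal, opposite peaks repeat at twice the stimulus frequency and really contribute nothing at the frequency itself. For this model, zero would be correct.

I'll compute ordinary PLV, multiply it by twice the mean firing rate, and deliver that amplitude in spikes per second.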